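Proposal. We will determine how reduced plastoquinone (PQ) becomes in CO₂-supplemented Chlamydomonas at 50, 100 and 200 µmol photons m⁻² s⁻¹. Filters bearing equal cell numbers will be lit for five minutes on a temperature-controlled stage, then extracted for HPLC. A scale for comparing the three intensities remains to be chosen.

Review. Heating by the brighter lamps need not concern us, given the controlled stage.

The choice of scale matters more, because these are sustained treatments and the conventional endpoint is a brief one. Capacity measured in seconds can understate what accumulates over minutes, if fresh material keeps entering the responsive pool.

Stored PQ probably does just that. Your middle intensity can reduce around two-thirds of all PQ, although 30 seconds of saturating light reduces only around half. A scale that stopped at that reference could flatten all three treatments into a false plateau.

Please name the reduced fraction of total PQ as the primary outcome, measured as plastoquinol in an untreated aliquot relative to one given 5 mM NaBH₄. Report the far-red and saturating references beside it. State that the latter does not bound your treatments, even if verified with DBMIB. "Photoactive pool reduction" should appear only as a secondary index, with reference uncertainty propagated and values over 100% retained.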